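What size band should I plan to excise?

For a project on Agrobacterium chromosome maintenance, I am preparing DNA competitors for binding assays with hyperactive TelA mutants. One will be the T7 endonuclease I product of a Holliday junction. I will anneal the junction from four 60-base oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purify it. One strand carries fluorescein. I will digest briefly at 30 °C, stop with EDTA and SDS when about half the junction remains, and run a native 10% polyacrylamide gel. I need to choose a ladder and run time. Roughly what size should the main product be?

Four 60-base strands make a junction containing 120 base pairs. T7 endonuclease I is a dimer that nicks two opposing strands close to the branch point, dividing the junction into two duplexes of two arms each. Each product therefore contains about 60 base pairs, with one nick near its middle.

The junction can be cut in either orientation, but with equal arms both give the same size. Unrelated arm sequences also prevent appreciable branch migration, so there is no reason to expect a spread of lengths. The fluorescein strand will be cut in one orientation and spared in the other, giving roughly 30 or 60 bases on a denaturing gel. On your native gel, both remain in a 60 bp duplex.

The strongest case for a smaller main band is that the enzyme can cut opposite a nick, releasing single arms of about 30 bp. That reaction is much slower than junction resolution, however, and a brief digest with half the preferred substrate remaining should yield little of it. Dissociation is equally unconvincing, because roughly 30 paired bases on either side of the nick are stable at 30 °C, and EDTA and SDS will not melt them.

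An apparently larger product could come from bound enzyme, but SDS removes it. The nick and fluorescein may slow migration slightly, far too little to confuse the product with the branched, uncut junction well above it.

Plan to excise the fluorescent band at about 60 bp, running at or slightly above that marker and well below the uncut junction. Use a low-range duplex ladder covering roughly 20 to 200 bp, and run until the bromophenol blue is about three quarters of the way down. I am confident of this size, and your procedure needs no change.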